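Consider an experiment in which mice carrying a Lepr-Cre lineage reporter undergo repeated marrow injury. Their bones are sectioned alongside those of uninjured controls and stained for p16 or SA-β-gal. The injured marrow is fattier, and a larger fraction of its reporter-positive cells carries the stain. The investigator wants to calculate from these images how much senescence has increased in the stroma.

The natural first calculation is F, the number of stained reporter cells divided by all reporter cells. But the reporter is inherited, so it also labels adipocytes that arose from stroma.

Let each cell type have N cells per marrow area, P of them stained. Define its rate as r = P/N and its abundance as w = N/ΣN. Since P = Nr,

F = ΣP/ΣN = w(fat)r(fat) + w(stroma)r(stroma) + w(other)r(other).

Injury raises w(fat). If adipocytes stain more often than the rest, F climbs even with every rate unchanged. F alone therefore cannot give r(stroma), and each term must be measured.

Co-stain the marker with perilipin and LepR antibody, assigning nuclei in z-stacks. Count N and P per animal for adipocytes, perilipin-negative LepR-positive stroma, and other reporter cells. The share, P/ΣP, locates the signal. Compare N and r with same-sex controls, since a stromal claim requires at least a higher r(stroma).

Expect the fat term to dominate after repeated injury, but check your own shares, because the evidence for that expectation is narrow.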